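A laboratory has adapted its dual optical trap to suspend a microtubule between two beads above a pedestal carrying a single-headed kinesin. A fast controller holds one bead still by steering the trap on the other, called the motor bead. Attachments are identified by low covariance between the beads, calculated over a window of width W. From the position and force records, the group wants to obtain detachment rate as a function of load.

The controller is active while covariance decides when binding ends. With cardiac myosin, that arrangement can produce brief covariance rises without release. Whether kinesin does likewise needs checking, so look for rises during sustained load.

Suppose these occur at rate s, and real release occurs at rate k(F). Either ends a scored event, so the observed rate is approximately k(F) + s. Between two loads, the apparent Bell distance becomes

d = (kBT/ΔF) ln[(k₁ + s)/(k₂ + s)].

Adding s pushes the ratio toward one, hiding load dependence. An exponential keeps its rate when truncated, so deleting short events cannot remove s. Also, subtracting a baseline taken after a false ending gives roughly F − F, or zero.

We therefore need to remove the false endings themselves. They are brief and leave the load in place, whereas real release lets it relax. Hence, merge across a gap only when it is shorter than 2W and motor-bead force fails to regain the nearby unbound level. Afterward, discard events below 2W, measure forces against the baseline following final release, and fit with that cutoff. The 2W gap limit is a convention, so vary it, and inspect near-zero loads, where force cannot decide.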